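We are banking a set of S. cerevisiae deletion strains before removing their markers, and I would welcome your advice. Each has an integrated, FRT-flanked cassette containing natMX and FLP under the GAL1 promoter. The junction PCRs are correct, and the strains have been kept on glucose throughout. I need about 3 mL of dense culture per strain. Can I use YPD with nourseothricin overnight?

Resistant clones like yours arise when the cassette integrates, and their descendants stay resistant as long as FLP stays off. In SAT1-flippers that use the Candida albicans MAL2 promoter, expression leaks in S. cerevisiae. This probably explains why such strains grow poorly in selective broth and need propagating on agar. Your FLP is controlled by GAL1, which glucose represses tightly, so that concern does not apply. Grow each strain overnight in selective YPD at 30 °C, add glycerol to 15%, and freeze at −80 °C.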